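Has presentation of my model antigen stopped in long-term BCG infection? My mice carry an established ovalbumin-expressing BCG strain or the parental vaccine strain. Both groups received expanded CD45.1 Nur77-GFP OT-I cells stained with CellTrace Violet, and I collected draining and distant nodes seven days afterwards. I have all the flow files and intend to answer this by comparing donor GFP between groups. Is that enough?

You could wrongly declare the antigen gone. Expanded cells can have matching GFP at day seven despite severalfold differences in dye dilution. That evidence comes from Toxoplasma alone, so compare both channels in your files.

Gate on CD45.1 and calculate the percentage of donors as violet-dim as host CD8 cells. For each node type, subtract the time-matched parental mean from the ovalbumin mean. A positive difference across independent experiments shows antigen-dependent stimulation, even with flat GFP. Never substitute distant nodes for the parental control, because they can be equally positive despite little microbial DNA.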